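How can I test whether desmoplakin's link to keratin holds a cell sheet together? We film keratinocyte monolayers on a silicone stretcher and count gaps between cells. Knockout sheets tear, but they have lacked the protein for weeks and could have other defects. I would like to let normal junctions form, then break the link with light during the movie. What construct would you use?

Split desmoplakin at a site that tolerates insertions and coexpress N-terminal fragment–mCherry–AsLOV2 with Zdk2–YPet–C-terminal fragment in your knockout. The halves bind in darkness and withstand around 10 pN for minutes. Pick the V416L variant, whose slow rebinding makes disruption most dependable. Verify that the two chains rescue junctions and that neither does alone.

You might expect a covalent PhoCl or PhoCl2c insert to be better, with stretch pulling the cut ends apart. Don't rely on that. These inserts can fail to disconnect talin even under harsh illumination, though little is known about other loaded proteins.

Watch both tags using 514 and 561 nm, since 488 nm triggers release. Apply repeated 458 nm pulses, initially about 3 mW/cm² with four scan iterations, and look for the colors to separate. Treat a light-insensitive AsLOV2 version the same way.

Run this both at rest and under stretch, with stretched, unlit sheets for comparison. Disconnected junctions can look fine until pulled, so an intact resting sheet does not show that the link is unnecessary.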